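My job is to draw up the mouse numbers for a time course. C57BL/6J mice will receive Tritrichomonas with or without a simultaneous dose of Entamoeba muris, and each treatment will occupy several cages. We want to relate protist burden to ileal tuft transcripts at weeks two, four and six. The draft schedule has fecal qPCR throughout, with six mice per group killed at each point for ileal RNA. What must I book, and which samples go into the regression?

Cage effects would be most people's first concern, but several cages per treatment let me separate those from treatment.

What bothers me is that the predictor is measured at the exit, some way from where the organisms live. An outflow can stay much the same while the reservoir behind it dwindles, and sampling it more often only gives a more precise figure for the outflow.

Feces may well behave like that, recording shedding and undercounting protists held in mucus. My regression could then assign two groups the same burden and put the whole difference in transcripts down to co-infection itself. We would read that as altered metabolism or immune suppression.

At four weeks, cecal Tritrichomonas can be lower with no detectable fecal change, and the cecal value is the one that follows Pou2f3 and Sucnr1. I can't assume the same pattern at weeks two and six, so I need to look. Ileal qPCR is too erratic to use, and cecal succinate can remain high despite a weaker response.

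I'll therefore book cecal collection at all three necropsies, with uninfected and E. muris-only controls at each. Every mouse will supply about 150 mg of cecal contents for ribosomal DNA qPCR, alongside feces and distal ileum. At each time point I'll fit expression against cecal copies, group and sex. One shared line would support a burden explanation, and a gap at comparable burdens would suggest something more.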